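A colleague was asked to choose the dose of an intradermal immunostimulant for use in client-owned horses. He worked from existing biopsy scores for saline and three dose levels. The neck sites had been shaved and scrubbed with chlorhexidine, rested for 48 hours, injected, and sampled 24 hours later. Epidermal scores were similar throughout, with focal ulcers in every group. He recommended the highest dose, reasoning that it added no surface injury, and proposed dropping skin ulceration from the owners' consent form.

The saline sites have ulcers, and they were shaved and scrubbed three days before sampling. Such preparation can leave equine epidermis microscopically broken and inflamed even after it appears recovered. Against that background, injury that increases with dose could still produce flat scores. Neither the dose choice nor the consent change follows from these data.

Keep the warning and treat the dose as undecided. Have the existing slides reread blind, with separate grades for epidermis, papillary dermis and reticular dermis. Dermal differences may be informative, but they cannot establish surface safety.

Then obtain the missing evidence before enrolling clients' animals. Test the candidate doses and saline on identically handled, gently clipped sites, keeping scrubbing minimal and saving any shaving for the moment before biopsy. Include prepared, uninjected skin and untouched skin to reveal what handling contributes. This gentler routine is unproven, so first confirm that it yields intact controls. Merely extending the rest is unreliable because the healing time is unknown. Choose the dose from each horse's excess injury over those intact controls.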